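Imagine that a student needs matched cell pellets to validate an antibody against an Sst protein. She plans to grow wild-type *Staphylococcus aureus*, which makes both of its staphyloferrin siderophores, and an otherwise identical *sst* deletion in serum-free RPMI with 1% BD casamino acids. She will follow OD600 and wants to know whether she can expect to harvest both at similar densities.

**1. When does this medium separate a parent from its Sst mutant?**

It does so in siderophore-null *S. aureus* and in *S. lugdunensis* at ordinary pH. Those parents obtain iron through Sst without added ligand, while their mutants often fail.

**2. Does that apply to her strains?**

No. Both make siderophores, and losing Sst causes no growth defect in siderophore-producing *S. aureus*.

**3. What should she do?**

She should keep the casamino acids, add no serum, inoculate both cultures equally, and harvest them at the same OD as planned.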